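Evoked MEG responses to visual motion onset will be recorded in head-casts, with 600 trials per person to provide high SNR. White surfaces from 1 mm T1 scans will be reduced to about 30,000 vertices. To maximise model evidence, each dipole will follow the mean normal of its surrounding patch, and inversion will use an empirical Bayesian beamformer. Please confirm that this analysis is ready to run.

Review: Noisy averages are the commonest complaint about such plans, but 600 trials should answer it. My reservation is that a benefit is expected from smoothing an estimate, with no indication of how far smoothing will move it. An adjustment finer than the instrument's discrimination leaves the fit where it was, and averaging neighbours preserves whatever bias they share.

Patch averaging rotates white normals by around 10°, whereas MEG responds to errors from around 15°. The averaged normals also still reflect just one face of the cortex. These are the likely reasons to expect no gain, and the authors would be presenting as optimised a model that fits no better than the default. Full-resolution normals would fare the same.

I ask for one revision before running. Replace the averaging with link vectors from each white vertex to its pial counterpart. This is a change of around 25° that usually raises model evidence, though it has not been widely tested. The planned scans suffice. Decimate one surface only, then transfer its retained vertex indices and triangulation to the other. Keep sources on the white surface, use the unit links to generate fresh lead fields, and report how many participants gain, and how many lose, more than 3 in free energy against plain decimated normals.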